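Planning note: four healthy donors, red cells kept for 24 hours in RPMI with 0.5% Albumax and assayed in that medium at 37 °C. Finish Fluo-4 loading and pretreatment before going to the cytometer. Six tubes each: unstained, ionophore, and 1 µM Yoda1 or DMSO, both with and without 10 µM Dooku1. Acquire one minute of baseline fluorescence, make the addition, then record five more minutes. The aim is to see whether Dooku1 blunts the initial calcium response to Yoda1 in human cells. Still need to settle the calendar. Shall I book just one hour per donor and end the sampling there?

Six tubes at six minutes each come to 36 minutes, even if the unstained tube gets a full trace. That leaves 24 minutes for settings, additions and rinses. With loading and pretreatment finished beforehand, and red cells plentiful enough that event counts will not be limiting, the work fits.

Is five minutes after addition long enough? Yoda1 acts directly on Piezo1, so calcium entry should begin within seconds and become apparent over the first few minutes. A longer recording would increasingly reflect calcium pumping and cell shrinkage after Gardos channel activation. It might distinguish a delayed response from a permanently smaller one, but either counts as blunting the initial rise.

Could the medium prevent a response? RPMI contains less calcium than plasma, but roughly 0.4 mM still provides an enormous inward gradient, and its glucose supports ATP over 24 hours. Albumax may bind some of either compound, so the free concentrations could be below the nominal ones. That is a risk to effect size, but the medium is the same throughout, and Yoda1 against DMSO already shows the available response. The ionophore establishes whether the dye reports calcium despite quenching by hemoglobin.

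What if Dooku1 itself raises calcium during pretreatment? As a Yoda1 analogue it could have some agonist activity, and an elevated starting signal might make the subsequent rise look smaller. The baseline minute and the tube containing Dooku1 with DMSO would expose that when compared with vehicle alone, so no extra condition is required.

Four donors, each serving as their own control, can show whether there is a large, consistent effect, although they will not define variation across the population. The stated aim does not demand that.

Nothing here calls for later time points or a longer session. Book one hour per donor and end the sampling there, with each trace stopping five minutes after the addition.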